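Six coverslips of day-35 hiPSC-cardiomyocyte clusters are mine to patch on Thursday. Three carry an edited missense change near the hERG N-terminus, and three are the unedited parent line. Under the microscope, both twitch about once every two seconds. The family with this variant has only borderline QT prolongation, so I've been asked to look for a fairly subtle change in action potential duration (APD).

My instinct is to overdrive everything, but that could flatten the difference, probably because I'd trigger each beat before the lines drift apart late in diastole. So I'll first record their own rhythm, without holding current, and properly analyse APD90, take-off voltage and upstroke velocity, checking whether cycle length explains any gap.

Then I'll stimulate at 1 Hz and try slower. Going fast would weed out precisely the long-APD clusters I need.

Both APD90 comparisons will count, corrected for two tests. Masking isn't well established, so I'll see whether stimulation closes my take-off and APD gaps together.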